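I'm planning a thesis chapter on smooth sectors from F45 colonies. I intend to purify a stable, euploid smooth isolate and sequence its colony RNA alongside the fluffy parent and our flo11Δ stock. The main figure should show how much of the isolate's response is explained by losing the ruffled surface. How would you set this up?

An F45 colony can lose its ruffles with very little change in expression, as happens when CIS3 is deleted. Your flo11Δ stock is smooth too, but its expression shifts much further, so a figure based on it alone risks giving the surface too much credit.

Prepare two independent isolates of both deletions. Grow them, the parent and your sector isolate together on YPD plates with 2% glucose for four days, and verify that the deletions are smooth. Sequence whole colonies in replicate and calculate changes against that batch's parent.

For the figure, plot fold changes side by side for the sector isolate's strongest responders, since a global correlation can obscure differences in size. Mark genes that shift alike in every smooth strain as possible consequences of smoothness. Label those matched by flo11Δ alone as reproduced by deleting FLO11.

The gap between the deletions could reflect Flo11 feedback or cell packing, and the latter would mean cis3Δ may understate internal architecture. Title the figure for visible smoothness, and draw its estimate from cis3Δ.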